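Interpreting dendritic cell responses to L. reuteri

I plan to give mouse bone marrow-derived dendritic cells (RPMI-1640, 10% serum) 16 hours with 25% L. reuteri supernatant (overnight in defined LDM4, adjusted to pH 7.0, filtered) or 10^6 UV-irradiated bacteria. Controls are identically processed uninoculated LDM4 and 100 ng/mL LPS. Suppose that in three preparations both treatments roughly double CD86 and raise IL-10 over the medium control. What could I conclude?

Dendritic cell maturation assays work most simply with small additions of purified ligands, which leave pH, nutrients and osmolarity unchanged. A quarter-volume of spent bacterial medium could disturb all three. Here, neutralisation removes the acidity, processed LDM4 controls for diluting the RPMI, and a defined medium avoids the stimulatory yeast and meat extracts of ordinary broth.

Fermentation products remain unmatched and could injure the cells. As a rough estimate, overnight growth yields several tens of millimolar lactate, leaving around 5 to 20 mM after dilution. At neutral pH, that can modulate cytokine production but is unlikely to cause extensive death in 16 hours. Substantial production of the more toxic reuterin requires glycerol. To explain the result, injury would have to enrich CD86-high cells enough to double the signal while also increasing IL-10, which requires active synthesis. That is unlikely, particularly as irradiated bacteria give the same pattern without spent medium. A viability dye in the CD86 stain would confirm this.

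The supported conclusion is that both cell-free products and non-replicating L. reuteri activate these dendritic cells, increasing a costimulatory marker and IL-10, without requiring bacterial growth in the culture. LPS provides a reference for the size of that response. The two treatments need not share an active molecule or have equal potency, since their doses are not comparable. The IL-10 increase is compatible with a regulatory phenotype, but calling the cells tolerogenic would require inflammatory cytokine measurements and a T cell assay.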